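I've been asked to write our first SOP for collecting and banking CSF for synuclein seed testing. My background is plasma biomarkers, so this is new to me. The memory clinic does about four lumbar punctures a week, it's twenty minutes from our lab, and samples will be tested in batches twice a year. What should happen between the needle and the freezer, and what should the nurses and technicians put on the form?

I'd have the clinic collect into polypropylene and send samples the same day, with your lab doing all the processing. The priorities are avoiding blood, which can inhibit seeding assays, and handling every sample alike.

- Use an atraumatic needle and gravity drip. Divert the first 1 to 2 mL, or more until clear, then collect 5 to 10 mL into one standard type of low-binding tube without additives.
- Request a routine cell count and protein on a separate portion.
- Transport on a cool pack, aiming to freeze within two hours. If delayed, refrigerate and record the duration.
- Spin at 2,000 g for ten minutes at 4 °C, transfer the supernatant to a fresh tube and mix gently.
- Freeze 0.25 to 0.5 mL single-use aliquots in screw-cap tubes at −80 °C, where six months is no problem. Work away from recombinant synuclein and brain tissue.

Nurses should record participant ID, consent, date, time, collector, needle type, volume, appearance, any traumatic tap and any suspicion of prion disease, which needs separate handling.

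Technicians should record receipt, spin and freezing times, arrival temperature, colour after spinning, red cell count, tube lot, aliquot numbers and locations, deviations and later thaws.

Before finalising, get the testing lab's volume requirement and blood rejection limit. Split each person's aliquots between two freezers if you can.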